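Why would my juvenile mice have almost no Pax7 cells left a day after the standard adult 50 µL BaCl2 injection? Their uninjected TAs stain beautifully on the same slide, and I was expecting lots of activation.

The injection probably killed most of them. Even in adults, 50 µL causes heavy satellite cell loss and delays division, and it floods a small TA. Day one is also too early for expansion, and activated cells can lower Pax7. Your uninjected TAs largely clear the staining protocol.

1. Stain neighboring sections for MyoD and laminin. Plentiful MyoD-positive nuclei suggest activation, while losing both myogenic markers suggests death.
2. Use 10 µL of 1.2% BaCl2 with a Hamilton syringe, still expecting to lose half or more. Juveniles may need less, so pilot a smaller volume too, checking several levels for uninjured patches. Cardiotoxin also needs a small volume.
3. Collect at days three and five too, but choose the dose from day one counts, since a strong rebound can hide heavy early loss.

With mouse anti-Pax7, use a mouse-on-mouse block and an IgG1-specific secondary, since IgG in necrotic fibers can hide dim nuclei on the injured side alone.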